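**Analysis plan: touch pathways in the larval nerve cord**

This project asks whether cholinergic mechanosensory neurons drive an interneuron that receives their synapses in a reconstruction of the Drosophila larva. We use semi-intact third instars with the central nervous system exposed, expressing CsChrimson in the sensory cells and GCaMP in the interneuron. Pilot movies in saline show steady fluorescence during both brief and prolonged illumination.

Calcium traces arise from excitation and inhibition acting together. Where inhibition dominates, a working input can leave no visible signal, so saline recordings alone cannot classify this pair. Our central test will therefore be made under disinhibition.

**Acquisition.** We will image dendrites at the contact site and analyze axons separately, as their responses may be less clear. Each larva will first receive four 5 s red trains (40 Hz, 10 ms pulses), spaced by 20 s, in carbogenated saline. Where possible, a known target will verify stimulation.

**Disinhibition.** Unresponsive preparations will spend 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626 and be stimulated again in that solution. Another group will receive 300 µM picrotoxin with the same CGP54626. The mixture blocks GABA-A, GABA-B and glutamate-gated chloride receptors, which this cholinergic input should not need. The doses derive from a single adult connection, so we will check that larval preparations remain stable in them. Tetrodotoxin and excitatory blockers will wait until a response exists.

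**Controls.** Released spontaneous bursts could be mistaken for transmission. Larvae lacking retinal or the CsChrimson driver, and any available larvae lacking the contact, will undergo identical drug exposure. Only activity aligned to the light will qualify.

**Statistics.** F0 will be mean fluorescence between 10 s and 0.2 s before onset, and ΔF/F will equal (F − F0)/F0. We will integrate from onset through 1 s past offset, relative to the final prestimulus second, and average trials per larva. Groups of 10-20, separated by sex, will be compared using Holm-corrected Mann-Whitney tests.

**Conclusions.** Drug-free data will accompany every result. A response seen only under blockade, and absent from controls, will support a pathway suppressed in this preparation. Its directness, the source of inhibition and any dependence on internal state will remain untested. Continued silence will be recorded as unresolved.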